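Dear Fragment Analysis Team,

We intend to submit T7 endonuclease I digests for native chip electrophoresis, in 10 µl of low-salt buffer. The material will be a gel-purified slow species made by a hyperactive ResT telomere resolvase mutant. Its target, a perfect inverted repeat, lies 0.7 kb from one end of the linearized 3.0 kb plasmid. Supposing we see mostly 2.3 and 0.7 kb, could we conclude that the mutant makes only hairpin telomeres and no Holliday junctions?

Dear colleague,

That inference identifies a structure from its fragments, using a cutting rule established on less symmetric molecules. Such rules don't always carry over, and when they fail, two different processes can leave pieces of identical length.

Hairpin formation would certainly give 2.3 and 0.7 kb. So would a junction cut on all four strands. By assigning those peaks to hairpins, you could overlook recombination in the very sample that contains it.

The possibility is a serious one. Junctions made at perfect inverted repeats by hyperactive TelA, another telomere resolvase, come apart mostly into individual arms with as little as 3 units of T7 endonuclease I for 10 minutes at 30 °C. The role of symmetry is unproven, and sites with asymmetric centres can do it too. We can't assume that ResT matches TelA, but we would check.

Please send three tubes: the purified species with nuclease, the same species incubated without it, and unreacted linear plasmid with nuclease. Arms in the second tube would point to ordinary resolution products, and arms in the third to cutting of the site itself. If they appear only in the first, as the slow species disappears, report the result as consistent with a Holliday junction.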